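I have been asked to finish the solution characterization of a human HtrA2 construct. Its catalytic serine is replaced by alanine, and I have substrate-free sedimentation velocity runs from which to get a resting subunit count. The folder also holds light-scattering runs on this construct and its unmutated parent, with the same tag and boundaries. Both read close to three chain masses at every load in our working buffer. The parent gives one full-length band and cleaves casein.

The parent's light-scattering runs are what matter most to me here. With only an inactive HtrA in hand, I would hesitate, because replacing the catalytic serine can alter assembly, and washing out bound peptides would not exclude that. But intact, active enzyme has been measured alongside this variant, and they agree across concentrations. The variant is therefore a fair stand-in, and I can analyze the centrifuge data as they are.

I will calculate the partial specific volume from the sequence, enter the buffer density and viscosity, and fit a sedimentation coefficient distribution for each run. After checking the residuals, I will use the fitted frictional ratio to convert the main peak to a mass, then divide by the mass of one tagged chain. I will also see whether the peak moves with loading concentration.

If the quotient is near three, I will report a resting trimer in this buffer, which is unremarkable for a human HtrA. One sentence will record the agreement with the parent. I see no need for new cloning or another purification.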